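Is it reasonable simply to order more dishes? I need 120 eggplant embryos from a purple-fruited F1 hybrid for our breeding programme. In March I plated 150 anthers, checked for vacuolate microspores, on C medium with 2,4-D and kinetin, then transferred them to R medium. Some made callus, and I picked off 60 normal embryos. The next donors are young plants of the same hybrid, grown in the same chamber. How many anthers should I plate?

Yes, order the dishes and keep your protocol. You obtained 60 normal embryos from 150 anthers, or 0.4 per anther, so 120 embryos call for 120 / 0.4 = 300 anthers. Plating about 350 would leave a margin for contamination and variation between batches.

Scaling up goes wrong when a genotype gives only callus on C medium despite correct staging. Extra anthers are then unlikely to help, and an auxin-free, half-strength MS medium with 1.5% sucrose and 2 mg/L zeatin riboside should be tried first. Your hybrid already gives a good supply of normal embryos on C, so you have no reason to switch. Some callus alongside them does not alter that.

Continue checking the microspore stage as you harvest, and leave abnormal or albino structures out of your counts. Discard callus at the cut filament, because it comes from the donor's own tissue. Expect more than half of the embryos to be lost before acclimatisation. Check the surviving plants by flow cytometry, and test diploids with markers that are heterozygous in the hybrid.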